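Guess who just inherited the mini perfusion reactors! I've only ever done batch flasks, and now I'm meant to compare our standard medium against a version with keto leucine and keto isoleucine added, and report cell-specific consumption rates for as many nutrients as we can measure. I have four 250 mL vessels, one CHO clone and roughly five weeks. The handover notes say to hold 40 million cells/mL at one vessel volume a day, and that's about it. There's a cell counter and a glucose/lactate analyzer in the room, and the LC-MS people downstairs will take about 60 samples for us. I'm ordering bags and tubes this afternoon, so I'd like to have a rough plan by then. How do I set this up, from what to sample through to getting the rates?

I'd do two 14-day runs with two vessels per medium, swapping assignments the second time. That gives four replicates each and a spare week. Start expanding cells now, and practice pumping with water.

Seed at 5 million cells/mL if you can, ramp perfusion to one volume daily, and bleed to hold 40 million, probably from day five or six. Harvest plus bleed should equal feed. Match pH, sodium and osmolality between media. Check riboflavin in both before starting and after a bag's hold time, since these keto acids can degrade it, which looks like uptake and could affect the cells. If it drops, try adding them just before use or restoring the riboflavin, then recheck.

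Measure viable cells, glucose and lactate daily, and weigh feed, harvest and bleed for true flows. Once readings hold within about 10% for three days, take four daily LC-MS samples per vessel. That uses 32 slots, leaving 16 for fresh and used feed bags, six for cell-free medium held at 37°C, and six for pooled quality controls. Spin promptly, freeze supernatants at -80°C, and request absolute concentrations, including both keto acids and riboflavin, ideally with labeled standards.

At steady state, consumption is perfusion rate times (that vessel's measured feed concentration minus vessel concentration), less any cell-free loss rate, all divided by viable cell density. At your settings, a 1 mM drop equals 0.025 pmol/cell/day. Leucine and isoleucine may show net release because cells make them from the keto acids, so also report each pair summed.

Today, order 20 L of each medium, about 40 feed and 40 harvest bags (1 L), bleed bottles, eight tubing and retention filter sets plus spares, 300 tubes, and foil to protect the feed and samples from light.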